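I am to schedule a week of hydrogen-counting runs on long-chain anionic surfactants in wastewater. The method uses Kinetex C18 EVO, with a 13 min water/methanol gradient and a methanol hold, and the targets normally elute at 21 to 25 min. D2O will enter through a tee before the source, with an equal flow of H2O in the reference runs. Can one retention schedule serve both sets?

Sharing a schedule between solvent conditions makes me pause when the peaks are isocratic, since gradients probably hide differences that a hold exposes. With D2O/MeOD as the eluent, surfactants like these can arrive up to about 10 min early, sharpened near the gradient's end, and need windows opening before it.

For that to happen, though, the deuterated solvent has to pass through the column. Mine joins after the separation is over. The column sees ordinary water and methanol in both sets, and the equal added flows keep the transit to the source the same.

One schedule will do. I will keep the normal times and usual narrow windows, list the exchanged precursors for the D2O runs, and book the week.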